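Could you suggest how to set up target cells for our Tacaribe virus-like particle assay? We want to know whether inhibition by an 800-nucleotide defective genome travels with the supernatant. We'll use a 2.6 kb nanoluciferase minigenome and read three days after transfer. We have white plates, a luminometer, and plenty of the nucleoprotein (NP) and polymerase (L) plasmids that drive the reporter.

The usual worry is a minigenome too short to be inhibited, but 2.6 kb is long enough for a competitor of your size. I'd think instead about how much spare capacity the readout will have, since a process with machinery in reserve can absorb a serious defect. Yeast with faulty transport into peroxisomes can deliver cargo normally until their surplus carrier protein is cut back.

Putting your plasmids into the targets would create a similar reserve. The genomes would probably no longer have to compete for NP and L, and you could report no carryover despite reduced minigenome packaging.

So give your primary targets no plasmids: in this system, extra NP and L raise the signal but conceal most of the inhibition. Transfer supernatant at 72 hours and read 72 hours later. Make sure that controls without the defective genome are well above the background from producers lacking L, and get dimmer on dilution. Put part of each supernatant on supplemented cells for comparison, normalise each set to its own control, and base your answer on the untransfected set.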